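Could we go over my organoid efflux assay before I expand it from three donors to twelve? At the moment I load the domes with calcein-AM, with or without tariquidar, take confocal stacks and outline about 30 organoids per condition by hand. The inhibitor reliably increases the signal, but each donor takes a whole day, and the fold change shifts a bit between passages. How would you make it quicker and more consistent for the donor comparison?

I'd switch to rhodamine 123, which needs no activation, before expanding. Calcein brightness depends on esterases as well as P-gp, and faster hydrolysis can mimic weaker efflux even in the tariquidar ratio. Conventional organoids also pump into their own lumen, so exported dye stays inside. Your assay detects P-gp activity but could misrank donors.

Then move to 96-well imaging with automated outlining, and standardise the cultures. Outlining is probably costing you the most time, while differentiation state is the likeliest source of passage drift.

1. Seed similar numbers of evenly sized fragments in 5 to 10 µl domes on imaging plates, since small domes load more evenly. Fix the assay day, feeding schedule and passage range, and reserve single lots of matrix and medium. Stain for P-gp and an apical marker to confirm polarity.
2. Preincubate with 1 µM tariquidar or matched DMSO for 30 minutes, then add rhodamine 123, starting at 5 µM, for 30 to 60 minutes at 37 °C. Use four wells per condition plus unstained wells, and stagger loading so the delay before imaging stays constant.
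3. Take short stacks at 10x with fixed settings, checking that nothing saturates.
4. Segment in CellProfiler or Cellpose using brightfield or a far-red counterstain, because outlining on the dye misses dim organoids. Avoid Hoechst during loading, as it is also a P-gp substrate. Measure background-subtracted mean intensity in lumen and epithelium separately, with fixed size limits.
5. Take the median lumen to epithelium ratio per well and compare donors on how far tariquidar lowers it within each plate. Keep the raw signals too, so you can see which one drifts.
6. Run three independent passages per donor, mixing donors across days and including one reference donor on every plate. Analyse log ratios with passages as the replicates, accounting for assay day.

Pilot this on your three donors, testing the automated analysis against hand outlines. They will also show how large passage variation is relative to donor differences, and whether you need a fourth passage. Your donors may or may not differ in esterases, so before relying on the calcein data, compare initial calcein-AM hydrolysis rates in lysates per unit protein. Use that as a check, without dividing fluorescence by it.

If imaging remains the bottleneck, dissociate the organoids, load rhodamine 123 in suspension and use flow cytometry with a viability dye. That removes gel effects but loses polarity. Bidirectional digoxin transport across monolayers on inserts, with and without tariquidar, is more quantitative, though I'd reserve it for confirming a few contrasting donors.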